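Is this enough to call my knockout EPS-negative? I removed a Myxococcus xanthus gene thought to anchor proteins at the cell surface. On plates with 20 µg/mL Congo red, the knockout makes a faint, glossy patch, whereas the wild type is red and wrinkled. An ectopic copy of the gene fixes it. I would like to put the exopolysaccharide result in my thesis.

Count colonies from serial dilutions with and without Congo red first. Divide each strain's titer on dye by its titer without, then compare knockout and wild type. Your dose can inhibit envelope mutants, leaving less material to stain, and the ectopic copy would fix that as well.

Then stain separately with calcofluor white (50 µg/mL) and trypan blue (20 µg/mL), including an EPS-negative control. A lower survival ratio with normal staining means dye sensitivity without a detectable EPS defect. Claim reduced EPS only if those stains are also weak where growth is comparable.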